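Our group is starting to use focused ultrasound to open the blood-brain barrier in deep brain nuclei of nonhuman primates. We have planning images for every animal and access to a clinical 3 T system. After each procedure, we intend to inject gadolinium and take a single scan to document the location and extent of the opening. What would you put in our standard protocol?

Use T1-weighted 3D variable-flip-angle turbo spin echo, which Siemens calls T1-SPACE, with TR near 700 ms and TE near 6.4 ms. Align it with your planning images and contour the enhancing tissue.

Its key advantage is that circulating blood loses signal while contrast lodged in tissue stays bright. Subtle openings can be missed on MPRAGE, and changing to FLASH solves only part of the problem, since enhanced vessels can still enlarge your contour. Not every lab sees a benefit, so compare it with gradient echo in your first sessions, swapping the order each time.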